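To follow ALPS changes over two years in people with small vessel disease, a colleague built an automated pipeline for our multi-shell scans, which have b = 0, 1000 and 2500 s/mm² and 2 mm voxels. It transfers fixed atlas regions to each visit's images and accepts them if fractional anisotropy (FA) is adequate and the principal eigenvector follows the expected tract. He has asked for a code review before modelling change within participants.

The acceptance rule has the same weakness as choosing regions by eye. A minority of left–right fibres raises Dxx while hardly affecting the principal direction or FA, so contaminated regions pass and the index comes out high. Using each person as their own control does not solve this. If those fibres degenerate between visits, the inflation fades and looks like perivascular decline.

The essential change is to make placement depend on a map that shows crossings.

1. Fit tensors using only the b = 0 and 1000 volumes, and compute the middle eigenvalue over the smallest, λ2/λ3.
2. Write out a second colour FA image with voxels set to black where that ratio is above 1.8.
3. Try it on a few scans, since the cutoff has little support across scanners. Known crossings should go dark while coherent tracts remain. Then fix one value for all visits.
4. Have a reader, blind to identity and visit, view both images and select the level of the lateral ventricle bodies where blue projection and green association bands are most distinct.
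5. On the darkened image, position a 2 × 2 voxel region in each band in both hemispheres. Shift any region that overlaps black voxels or a lesion.
6. Consider inspecting fibre orientation distributions from the multi-shell data for secondary left–right peaks, though this addition is untested.
7. Calculate (Dxx,proj + Dxx,assoc)/(Dyy,proj + Dzz,assoc), and model change separately for the new regions and the original atlas regions.

He should publish both estimates. The adjusted indices will probably be lower and less scattered, and a decline that flattens may have been partly structural. However, λ2/λ3 is so similar to ALPS that masking can remove real signal too. Small crossing fractions and angles below about 50° will escape it, and the adjusted index remains unvalidated as a measure of glymphatic function.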